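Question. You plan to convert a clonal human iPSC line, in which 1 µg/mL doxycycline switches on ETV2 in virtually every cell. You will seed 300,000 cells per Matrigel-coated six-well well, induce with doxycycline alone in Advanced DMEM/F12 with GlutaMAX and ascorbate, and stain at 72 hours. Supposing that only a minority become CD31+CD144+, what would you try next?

Model answer. Raising the doxycycline has little to offer, since the transgene already comes on throughout the culture. The untested assumption is that the background medium is neutral. A formula sold as a base may already hold hormones, and when something present is interfering, further additions leave the obstacle in place.

This base holds insulin, which makes ETV2-only cultures less pure. Its richness may also keep unconverted cells alive, but that has not been demonstrated. About 30% is what the medium ordinarily delivers, so deriving a new clone could waste weeks.

The next attempt should use a poorer medium and more cells. Seed about 2 million per well, and confirm near confluence a day later. Rinse, then give the same doxycycline dose in plain DMEM/F12, daily, without insulin, ITS or standard B-27. Expect numbers to fall, and purity to exceed 95% at 72 hours. Cobblestone morphology throughout indicates success, whereas colony-like aggregates suggest that unconverted cells remain.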